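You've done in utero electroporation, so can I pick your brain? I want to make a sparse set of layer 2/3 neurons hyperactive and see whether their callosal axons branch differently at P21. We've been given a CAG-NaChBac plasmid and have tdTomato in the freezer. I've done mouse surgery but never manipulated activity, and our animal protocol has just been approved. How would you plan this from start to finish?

I haven't done the surgery myself, but I'd electroporate one somatosensory cortex at E15.5, which targets layer 2/3, and compare NaChBac with a nonconducting pore mutant, or empty vector if that's unavailable. Timed-pregnant CD1 mice are forgiving. Sequence the gift plasmid, make endotoxin-free preps and practise on two or three litters with tdTomato alone.

Decide on sparseness first, because diluting tdTomato alone leaves many unlabelled cells expressing the channel. I'd clone both into Cre-dependent CAG vectors, each at about 1 µg/µl, and titrate CAG-Cre from 1 to 10 ng/µl. Your existing plasmids, at 1 and 0.5 µg/µl for channel and tdTomato, will do for a pilot or bulk projection measurements.

Under isoflurane, with warmth and your approved analgesia, inject about 1 µl with Fast Green into one lateral ventricle. Give five 50 ms pulses of 35 to 40 V, one second apart, using 5 mm paddles with the positive one over the target. Keep embryos moist, spare those nearest the cervix and finish within 30 minutes. Screen pups for fluorescence at P1, though very sparse labelling may be invisible without a co-electroporated marker.

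Check migration around P7 before committing, since early NaChBac expression can stall neurons on their way up and confound your axon result. If it does, use tamoxifen-inducible Cre or Tet-On from about P4. Have someone patch labelled cells and their neighbours too, because NaChBac produces prolonged depolarisations and doesn't necessarily increase spike rate. If it disappoints, hM3Dq with repeated dosing during the second postnatal week is a good alternative.

At P21, perfuse with 4% paraformaldehyde, cut 100 µm coronal sections, stain for RFP and image the contralateral S1/S2 border. Complete arbors need serial reconstruction or clearing. Measure branch points per axon length and laminar distribution blind, normalising bulk signal to labelled callosal axons. Aim for six to eight pups per group from at least three litters, and treat the animal as your replicate.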